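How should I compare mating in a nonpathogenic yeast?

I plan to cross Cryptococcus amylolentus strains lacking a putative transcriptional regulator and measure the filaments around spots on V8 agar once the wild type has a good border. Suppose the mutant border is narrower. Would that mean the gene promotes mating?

Not by itself. In serotype D C. neoformans on V8 in light, crosses lacking the repressor Ssn8 filament early yet later have a thinner border. Treat that as possible in your species. Record when filaments first appear, and follow the sparse interior of a diluted mixture spread on a V8-coated slide, counting only filaments beyond what each parent makes alone. Results differ between labs, so check these against your spots. A true mating defect should lag in the interior too. Keep spots if they agree, and otherwise decide from onset and interiors.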